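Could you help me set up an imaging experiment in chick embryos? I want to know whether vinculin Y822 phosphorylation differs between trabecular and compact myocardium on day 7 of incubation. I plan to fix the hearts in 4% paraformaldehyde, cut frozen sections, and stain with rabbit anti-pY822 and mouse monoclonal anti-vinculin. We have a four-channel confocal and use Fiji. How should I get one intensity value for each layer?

Draw your regions around the muscle cells in each layer, without using vinculin to select pixels. In fixed developing mouse heart, most pY822 staining lies in cytoplasmic dots, away from the adhesions that vinculin monoclonals reveal. This has not been established for chick, but leaving out a vinculin mask costs little, and applying one could remove much of what you want to compare.

1. Add a compatible alpha-actinin stain to identify myocardium.
2. Prepare single-stain slides for bleed-through and no-primary slides for background.
3. Since you won't have the non-phosphorylatable Y822F tissue available in mice, treat an adjacent section with phosphatase and another with buffer alone. Loss of staining shows that it requires phosphate, although it does not tell you which protein carries it.
4. Collect thin stacks that frame entire cells, keeping the settings constant. Inspect each channel before merging.
5. Set the pY822 threshold from the negative controls, and keep dots that pass it even where vinculin looks dark.
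6. For each embryo, divide the summed signal in each layer by that layer's myocardial area, and compare the paired values.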